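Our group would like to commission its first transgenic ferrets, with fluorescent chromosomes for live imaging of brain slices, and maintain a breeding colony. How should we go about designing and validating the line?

I would commission a single-copy, inducible H2B fluorescent reporter. Avoid strong, lifelong expression everywhere, because neurons cannot dilute tagged histone by division, and tolerance in mice does not establish safety in a longer-lived brain.

First, test the construct by in utero or neonatal electroporation. If that labels enough cortical progenitors, you may not need a colony.

- For the design, use doxycycline-inducible H2B-mScarlet or H2B-EGFP, targeted to ROSA26 by CRISPR. A Cre-dependent version is better for lineage tracing, but stays on once activated. If you need an always-on label, consider a heterozygous IRES-H2B-EGFP knock-in in the ACTB 3′ untranslated region. Pigs tolerate this, whereas the stronger CAG-driven fusion can cause delayed neurodegeneration in them, though ferrets may differ.
- In the pilot, try 0.1 to 1 µg/ml doxycycline on slices for 24 to 48 hours. Choose the dimmest useful signal, and compare mitotic duration and segregation errors with controls.
- In founders, confirm junctions, copy number and absence of plasmid backbone. Expect mosaicism, and characterise offspring from two independent founders.
- For health, check uninduced brain for leakage, and follow weight, gait and behaviour against negative littermates for at least a year. Examine brain and cord histology before expanding, since healthy kits cannot exclude late degeneration.

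Breed heterozygotes to unrelated wild types, bank sperm, and allow two to three years. Plan oestrus control for unmated jills, because prolonged heat can cause fatal anaemia.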